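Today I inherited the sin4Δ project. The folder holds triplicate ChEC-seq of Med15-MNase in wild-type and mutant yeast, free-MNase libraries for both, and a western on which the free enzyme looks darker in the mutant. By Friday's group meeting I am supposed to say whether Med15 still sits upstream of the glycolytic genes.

I need a denominator I can trust. That darker band suggests the deletion changed the control itself. If its scaled signal doubled, dividing by it would make steady binding look halved. Transcription end sites suit me better, being open, presumably Mediator-free and digested in the same tube.

So I'll compute log2(U/T) per gene and library, with U covering 500 bp before the transcription start and T covering 500 bp centered on the end, then subtract wild type from mutant. Free MNase gets its own panel. If it moves as much as Med15, I can't claim altered binding.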